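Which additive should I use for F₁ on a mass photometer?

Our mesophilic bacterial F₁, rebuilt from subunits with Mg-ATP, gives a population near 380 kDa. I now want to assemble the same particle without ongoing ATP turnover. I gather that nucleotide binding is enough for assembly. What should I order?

Most people would reach for AMP-PNP, but it can leave you one αβ pair short, near 270 kDa. Ring completion seems more selective about the ligand than earlier steps are, even without a need for hydrolysis.

Order ADP and ATPγS too. Assemble with each separately at 2 mM plus 2 mM MgCl₂, alongside ATP and no-nucleotide controls, and maintain those concentrations in the measurement drop. Accept only conditions that reproduce ATP's 380 kDa population. Reports conflict, and the warning comes from mass spectrometry, so check it with your own histograms.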